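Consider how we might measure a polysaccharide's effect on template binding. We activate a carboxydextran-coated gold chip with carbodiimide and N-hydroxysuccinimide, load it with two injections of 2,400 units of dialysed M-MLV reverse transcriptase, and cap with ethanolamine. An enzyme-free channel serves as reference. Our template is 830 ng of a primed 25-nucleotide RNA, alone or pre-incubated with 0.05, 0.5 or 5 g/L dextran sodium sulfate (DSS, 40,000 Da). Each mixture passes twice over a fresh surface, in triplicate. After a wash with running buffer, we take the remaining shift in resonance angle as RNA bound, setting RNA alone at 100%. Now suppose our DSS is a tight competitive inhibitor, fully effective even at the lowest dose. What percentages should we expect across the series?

The resonance angle follows the refractive index near the gold, so it reports retained mass, whatever that mass is. We must therefore ask whether DSS contributes a signal of its own. A tight competitive inhibitor excludes RNA by occupying the enzyme, and it will largely stay there during a buffer wash. Our reference channel removes bulk effects and sticking to the matrix, but it cannot remove binding to an enzyme it lacks.

Is that mass appreciable? Our RNA weighs roughly 8 kDa, or perhaps 14 kDa with its primer, against 40 kDa for DSS. One chain per enzyme would bring about three times the mass of the template it replaces. DSS gives somewhat less signal per gram, and one chain may bridge several enzymes, but we would still expect a response of the same order as that from RNA.

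We should therefore not expect 100% followed by three values near zero, even though RNA binding is abolished. All three DSS mixtures should give substantial readings, possibly above 100%, and these should be roughly level or rise with dose as more chains pack onto the surface. We cannot predict exact percentages, and we could easily mistake complete inhibition for no effect or enhanced binding.

To interpret the series, we should inject each DSS concentration without RNA, expecting nearly the same shifts, and measure retained template separately with a fluorescent or radioactive label.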